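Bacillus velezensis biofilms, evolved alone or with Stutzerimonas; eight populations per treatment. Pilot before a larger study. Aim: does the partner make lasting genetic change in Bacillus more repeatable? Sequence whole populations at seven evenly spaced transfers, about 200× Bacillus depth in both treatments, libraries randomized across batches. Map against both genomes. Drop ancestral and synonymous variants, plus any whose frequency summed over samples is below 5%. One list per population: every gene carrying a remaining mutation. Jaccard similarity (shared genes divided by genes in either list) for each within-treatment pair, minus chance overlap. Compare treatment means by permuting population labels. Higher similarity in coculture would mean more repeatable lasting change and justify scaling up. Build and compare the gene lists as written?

If the partner really makes lasting change more repeatable, the same genes should acquire mutations and keep them across coculture populations, and the Jaccard score should rise. But what else could raise it?

Stutzerimonas reads mistaken for Bacillus would create shared variants in just one treatment, though mapping against both genomes deals with the obvious route to that. Matched Bacillus depth and randomized libraries take care of unequal detection and batch effects. The pairs aren't independent, since each population appears in seven of them, but permuting whole populations respects that.

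So what actually gets a gene onto a list? Its mutation needs a summed frequency of 5% over seven samples. A variant that reaches 6% at the second transfer and then disappears qualifies. So does one hovering around 1%, which is about two reads per sample. Each counts exactly as much as a mutation that sweeps and stays. Nothing in that rule asks whether the change lasted.

Could that favor one treatment? Suppose the partner briefly rewards loss of function in a few easily mutated genes. Those mutants appear in most cocultures, then get displaced by winners that differ between populations. The lists overlap strongly, although the surviving changes are no more alike than in monoculture. Subtracting chance overlap won't help, because the recurrence is real, and the permutation test could quite correctly call it significant. It can go the other way too, with many idiosyncratic transients swelling the denominator and hiding shared winners. We don't know that either happens here, but the pooled lists couldn't tell us, and the decision to scale up rests on them.

Fortunately, the time series already holds the missing information, so this needs no more sequencing. I wouldn't build the lists as written. I'd include a gene only when a mutation in it persists to the end, with a rule fixed beforehand, say at least 10% in each of the last two samples. Then run the same chance correction and permutation on those lists, and let that comparison decide the larger study.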